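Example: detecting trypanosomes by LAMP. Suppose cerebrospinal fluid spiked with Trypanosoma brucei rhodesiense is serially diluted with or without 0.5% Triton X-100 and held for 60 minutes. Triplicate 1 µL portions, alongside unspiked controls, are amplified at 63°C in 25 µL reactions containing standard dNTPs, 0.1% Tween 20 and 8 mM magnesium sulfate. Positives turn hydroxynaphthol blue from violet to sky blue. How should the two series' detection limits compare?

I first need to know what ends up in a 1 µL portion. If the parasites stay intact, it contains either a whole cell or essentially no template. At 1,000 parasites per mL, only about 63% of portions contain a cell, so consistently positive triplicates need several thousand per mL. An hour in 0.5% Triton should lyse the parasites and let their DNA disperse. With a highly repeated target, a fraction of one genome can then be enough.

If I imagine getting the wrong comparison despite violet blanks and blue high-concentration samples, where would the fault lie? One possibility is that Triton shifts the dye colour or slows weak reactions. But it is diluted to 0.02% in a mixture that already contains five times as much nonionic detergent, and it does not chelate magnesium. The fluid itself adds only roughly 0.1 mM of calcium and magnesium combined. Neither should mask the millimolar fall in available magnesium produced by amplification at the usual LAMP dNTP concentration of about 1.4 mM each.

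The step those controls really cannot see is whether lysis spreads enough separate target copies through the tube. Detergent creates no new template, so a single-copy gene would gain little, and repeats that remain on long DNA molecules travel together. The target isn't specified, but commonly used ones such as RIME have hundreds of copies scattered through the genome. For those, incomplete dispersal would probably reduce the advantage without erasing it.

I therefore expect the Triton series to have the lower detection limit, with a readable colour change in both. As rough estimates, the untreated series should become unreliable between 10,000 and 1,000 parasites per mL, while the treated series could reach 10 to 100 per mL with a highly repeated target. A low-copy target, or spontaneous lysis in the untreated fluid, would narrow that gap.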